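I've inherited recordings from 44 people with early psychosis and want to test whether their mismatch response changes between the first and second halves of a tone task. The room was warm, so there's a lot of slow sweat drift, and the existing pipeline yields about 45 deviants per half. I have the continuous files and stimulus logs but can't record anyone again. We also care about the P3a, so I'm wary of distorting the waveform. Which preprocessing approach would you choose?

I would use robust detrending on the continuous data with a gentle 0.1 Hz high-pass. Cutoffs around 0.5 to 1 Hz can shrink the P3a and create an artificial negativity just where you measure the MMN.

1. Check the logs to see where deviants are lost. With gentle filtering, 45 per half can show a clear MMN yet miss a change in it. If the pipeline requires long runs, such as five identical preceding tones, relax that to two for both deviants and standards, which may gain more than any cleaning. The gain depends on your sequence, so recount, and keep the original rule as a sensitivity analysis.

2. Detrend before filtering, using a low-order polynomial in overlapping windows of 20 to 30 seconds, masking large artifacts and the post-deviant periods from the fit. Then filter at 0.1 to 30 Hz.

3. Fit ICA on a copy high-passed at 1 Hz, apply the weights to your main data, and remove ocular components. Interpolate persistently sweaty channels.

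4. Epoch from minus 100 to 500 ms, baseline-correct, and only then reject artifacts, so drift costs fewer trials.

5. Analyse single-trial mean amplitudes in a mixed model testing tone type by half, adjusting for preceding run length. Compare trial loss between halves too, since sweating often worsens over time.

If drift still dominates, try 0.3 Hz, first passing a simulated P3a through it to check distortion. Choose by standardized measurement error before looking at the effect. If you remain near 45 deviants per half, a null result won't exclude a modest change.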